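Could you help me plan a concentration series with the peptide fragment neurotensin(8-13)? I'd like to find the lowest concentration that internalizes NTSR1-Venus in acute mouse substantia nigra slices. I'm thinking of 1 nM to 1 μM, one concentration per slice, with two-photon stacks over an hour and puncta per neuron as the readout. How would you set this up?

Take a predose stack of every slice and analyze the increase, because nigral slices already contain puncta that could make an inactive concentration look active. Holding slices in 1 μM SR48692 until imaging is worth trying, though its advantage is unconfirmed. PD149163 at 10 μM works despite that antagonist, but leftovers could mask your low doses. Pilot a low peptide concentration on pretreated and ordinary slices from the same mice, scoring blind before and after. Pretreat the series if responses consistently grow, or baselines drop without slower or smaller responses. Otherwise, skip pretreatment.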